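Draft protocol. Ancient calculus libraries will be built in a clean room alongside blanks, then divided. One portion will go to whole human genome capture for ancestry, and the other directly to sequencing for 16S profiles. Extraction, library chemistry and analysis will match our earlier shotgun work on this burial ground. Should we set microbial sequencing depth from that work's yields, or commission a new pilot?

Comments. Laboratory contamination is the familiar concern, and the clean room and blanks already address it.

Borrowing a yield is risky when an added treatment separates the new material from the old, since usable output can fall while raw counts look normal. Human genome capture can roughly halve OTU assignment in calculus despite an unchanged 16S proportion. The reason is unknown, but the sequenced material must have undergone capture. Your microbial portion never does, so the earlier yields apply and a pilot is unnecessary.

1. Divide the libraries as drafted.
2. Set depth from the earlier 16S proportion and assignment rate, with no capture correction.
3. Sequence, assign OTUs and rarefy as usual.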